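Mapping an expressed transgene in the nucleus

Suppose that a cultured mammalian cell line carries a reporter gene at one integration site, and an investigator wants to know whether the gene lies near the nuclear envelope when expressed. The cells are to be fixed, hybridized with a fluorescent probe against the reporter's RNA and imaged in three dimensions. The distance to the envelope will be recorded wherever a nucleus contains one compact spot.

Equating spot with transgene could put the gene in the wrong place. In fetal pig muscle, roughly three quarters of single H19 RNA spots are away from both loci, and a reporter might behave similarly. Perform RNA–DNA FISH on 50–100 nuclei, requiring RNase-sensitive spots that adjoin the transgene about as often as a known locus-bound transcript adjoins its own gene. Beforehand, one may safely write "the RNA signal is peripheral", if it is, whereas "the transgene is peripheral" goes too far. Report RNA position until the tag passes, then measure from the tagged DNA.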